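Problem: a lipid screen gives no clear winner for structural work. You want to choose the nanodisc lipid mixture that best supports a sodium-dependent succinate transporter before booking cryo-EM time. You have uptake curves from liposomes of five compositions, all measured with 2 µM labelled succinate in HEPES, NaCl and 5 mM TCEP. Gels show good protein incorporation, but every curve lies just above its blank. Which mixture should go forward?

Postpone the choice and rerun the screen with no reductant, with β-mercaptoethanol, or with TCEP at 0.5 mM or less. TCEP is a tricarboxylate, and at 5 mM it can all but silence a dicarboxylate transporter, however oversized it looks beside succinate. Picking the highest existing curve may amount to ranking noise. The same additive might also occupy the protein on your grids.

1. Mark every buffer component that has multiple acidic groups, remembering what arrives with the protein stock. Handle millimolar ones as inhibitors until you have tested them.
2. Gauge the risk with fractional activity = (Km + S)/(Km(1 + I/Ki) + S), where S and I are substrate and additive concentrations. With S far below Km, an assumed Ki of 0.25 mM leaves about 5% at 5 mM.
3. Using one lipid mixture, run a concentration series of each marked component, including zero and liposomes without protein. Keep pH, sodium and potassium equal. Adopt a level that costs no initial rate, since the 0.5 mM guideline is drawn from only one protein.
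4. Check for redox effects with an equal concentration of an unrelated reductant and, where available, a functional cysteine-free construct.
5. Confirm the final pH and try rescue with extra succinate before reporting competition. Acid from TCEP hydrochloride can also depress uptake.
6. Measure thermal shifts with roughly 10 mM neutralised additive in about 50 mM sodium, beside a known substrate. Shifts can require concentrations around 100 times Km, so do not read them as affinities.
7. Include dye blanks without protein. If TCEP swamps the CPM signal, increase protein to 8 µg per 50 µl.
8. Melt a folded binding-site mutant too. Losing most of the shift implicates the substrate pocket.

Then rank all five lipid mixtures by initial rate in the validated buffer, and carry that reductant choice into grid preparation.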